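A roadblock assay is meant to reveal whether a helicase can travel past a protein bound to DNA. Its output, unwound DNA, also requires the enzyme to load. A protein attached beforehand can lower that output, probably by obstructing loading. Failure at a supporting step thus passes for absence of the activity under study.

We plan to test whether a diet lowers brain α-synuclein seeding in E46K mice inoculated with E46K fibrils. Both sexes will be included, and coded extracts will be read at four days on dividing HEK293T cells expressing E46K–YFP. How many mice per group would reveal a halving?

The supporting step here is the accumulation of reporter aggregates, which must succeed, as loading must, before anything registers. If it fails, both groups will sit at background, and no number of mice will reveal a benefit.

The matching E46K reporter can miss these seeds altogether, possibly because they cannot keep up with cell division. Reordering steps helps the helicase, but this assay needs a different construct.

1. Adopt full-length α-synuclein–YFP carrying E46K plus the faster-aggregating A53T mutation.
2. Pilot it on aggregate-positive and control-inoculated brains, measuring aggregate fluorescence per cell.
3. Check that a twofold dilution measurably lowers the signal.
4. Calculate group size from that drop and the variation between mice, which may be large.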